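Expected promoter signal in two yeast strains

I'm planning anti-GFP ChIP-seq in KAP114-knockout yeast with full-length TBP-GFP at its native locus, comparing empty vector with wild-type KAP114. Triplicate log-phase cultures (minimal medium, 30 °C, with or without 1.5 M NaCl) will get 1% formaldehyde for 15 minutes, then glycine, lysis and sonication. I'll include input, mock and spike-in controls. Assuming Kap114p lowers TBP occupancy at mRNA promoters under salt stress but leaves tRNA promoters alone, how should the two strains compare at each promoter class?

The comparison depends on tagging, crosslinking and normalisation affecting both strains alike. GFP could alter TBP function, but both strains carry the same fusion at the native locus. To change the answer, the tag would have to disrupt regulation by Kap114p specifically. That is possible but unlikely to reverse the result, and since TBP is essential, healthy growth with the fusion as the only copy would exclude a gross defect.

High salt could alter crosslinking efficiency, but that effect is shared when strains are compared within the same medium. Kap114p also imports TBP, so the knockout might have less in the nucleus. Other importins provide alternative routes, however, and the stated assumption already describes the net effect on occupancy.

Normalisation matters because a widespread gain at mRNA promoters could make unchanged tRNA promoters appear to lose signal when libraries are scaled to total reads. The planned spike-in addresses this, provided it is added in a fixed proportion, is recovered in the immunoprecipitation and is used for scaling.

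Under 1.5 M NaCl, the empty-vector knockout should therefore show higher TBP-GFP signal at mRNA promoters than the KAP114-complemented strain. At tRNA promoters, the strains should be about equal, with a spike-in-normalised ratio near one. Salt itself may change occupancy at either class in both strains, and the assumption fixes neither the size of the mRNA difference nor whether any appears without salt.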